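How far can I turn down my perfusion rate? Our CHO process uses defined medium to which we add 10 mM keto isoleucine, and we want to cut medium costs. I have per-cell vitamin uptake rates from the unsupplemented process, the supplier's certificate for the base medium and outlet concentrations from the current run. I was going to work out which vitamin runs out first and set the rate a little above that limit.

Measure riboflavin in the medium you actually pump before choosing a rate. The certificate predates your addition, and that much keto isoleucine may leave only around a third of the riboflavin, even in fresh medium. That estimate rests on little evidence, so test both plain and supplemented media by standard addition, fresh and after your longest hold. Thiamine does form adducts, but its concentration should barely move.

Next, recalculate steady-state uptake as q = [D × (Cin − Cout) − r]/Xv. Here D is perfusion rate, Cin and Cout are this run's measured concentrations, Xv is viable density, and r is the chemical loss rate in cell-free medium under reactor conditions. Using the certificate here would count vitamin lost in the bag as consumed.

Your riboflavin limit is then Dmin = (q × Xv + r)/(Cin − Cmin), where Cmin is the lowest residual level you accept. Combining the certificate with your old uptake rates could set this much too low.

If riboflavin sets the limit, try restoring it and verify by assay. Confirm the new rate at small scale, since uptake may change.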